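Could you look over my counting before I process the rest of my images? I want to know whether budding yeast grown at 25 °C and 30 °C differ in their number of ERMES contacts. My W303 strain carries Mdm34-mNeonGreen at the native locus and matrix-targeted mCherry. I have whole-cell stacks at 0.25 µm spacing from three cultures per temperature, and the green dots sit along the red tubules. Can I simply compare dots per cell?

The natural first move is to detect the dots in 3D and count them, and that is right here. Extra screening becomes necessary with C-terminally tagged Mmm1, an ER-anchored subunit that, in roughly a quarter of cells, also forms foci away from mitochondria and without detectable partners. Your tag is on Mdm34, and your red channel already places the dots on mitochondria. Apply the same detection settings at both temperatures, count each dot once across slices, average the counts within each culture, and compare those culture means.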